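When you make valve endothelial-like cells from hiPSCs for an endothelial-to-mesenchymal transition (EndMT) assay, accepting them on day-10 staining alone is unsafe. Monolayers specified with VEGF, BMP4 and TGFβ1 can be mostly PECAM1-positive and NFATC1-positive at day 10, with little ACTA2, yet lose both markers and turn mesenchymal by day 16 without induction. The controls then resemble induced cells. Results differ between labs, and some cultures stay endothelial for several passages before drifting.

Qualify cultures at the assay's endpoint by comparing uninduced day-16 cells with day-10 and induced cells. This costs extra wells and six days, and reveals drift whatever its cause.

A workable way to get largely stable, inducible cells is to specify with VEGF alone. On day 0, seed hiPSCs on Matrigel at 50,000/cm² in E6 with 25 ng/mL Wnt3a, 100 ng/mL BMP4 and 10 µM Y27632. On days 1–4, feed daily with E6 containing 20 ng/mL FGF2 and 50 ng/mL BMP4. On day 4, dissociate with 0.05% trypsin-EDTA for 3–5 minutes and replate on Matrigel at 100,000/cm² in E6 with 100 ng/mL VEGF-165 and 10 µM Y27632. On days 5–10, feed every other day with E6 and 100 ng/mL VEGF. On days 10–16, keep controls in that medium and induce other wells with E6, 100 ng/mL FGF2 and 50 ng/mL TGFβ1. Expect nearly nine in ten cells to be PECAM1-positive at day 10, and about 15% of control cells to be ACTA2-positive at day 16.

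TGFβ and BMP signalling promote EndMT during valve development, so including them during specification is a possible explanation for the drift. The maintenance medium or overgrowth by non-endothelial cells could instead be responsible. The full VEGF-only recipe should work in this system either way.

Check your own uninduced wells for PECAM1, NFATC1 and ACTA2 at day 10 and at the endpoint. Keep an established recipe whose markers hold; if they drift, run VEGF alone beside it and switch when both yield and stability are adequate.

These expectations apply to iLB C16bm-s16 Matrigel monolayers through day 16. Treat stability in other lines, at lower VEGF doses, after passaging or in longer culture as unknown. The high yield belongs to progenitors made as above, and non-valve monolayer protocols give far fewer endothelial cells with VEGF alone. Sorted sphere-derived cells give clean controls without added VEGF.

By default, specify these progenitors with 100 ng/mL VEGF alone in E6, keep the controls in it, and qualify the culture at the assay's endpoint.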